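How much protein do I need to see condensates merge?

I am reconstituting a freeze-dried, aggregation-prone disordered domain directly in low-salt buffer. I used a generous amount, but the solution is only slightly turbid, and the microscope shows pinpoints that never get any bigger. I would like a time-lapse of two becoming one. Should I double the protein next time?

Try halving it with the same buffer and watching for several minutes. Concentrated sticky domains can get stuck as minute, weakly scattering droplets, so slight turbidity does not show that you are close to saturation. Dilution may actually enlarge them and cloud the tube.

Then find the lowest concentration giving droplets and test successive doublings at matched pH and age. Choose by size and how often contacts end in merging, which may happen only within a small range at modest concentration. Evidence across proteins is sparse, so let your images decide.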